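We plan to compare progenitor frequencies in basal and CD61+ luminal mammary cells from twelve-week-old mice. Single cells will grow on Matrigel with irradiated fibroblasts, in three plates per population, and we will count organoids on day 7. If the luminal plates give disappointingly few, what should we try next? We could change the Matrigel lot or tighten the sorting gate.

Before changing either, consider that a well must cross a size threshold to count. A standard suited to strong examples turns away weaker real ones, so an entire category can seem scarce. Software that finds drug-binding pockets does this when a score cutoff from soluble proteins is applied to membrane receptors. Real pockets fail, probably in part because other sites compete for the simulated probes.

Your weaker examples are luminal clones, which tend to be smaller than basal ones. Inspection misses roughly half the productive luminal wells, so you could end up troubleshooting a progenitor shortage that doesn't exist.

Keep the cultures unfixed and replate every well of both populations separately, even those that look empty. Dissociate with dispase and then trypsin, and plate on irradiated fibroblasts in colony medium with 10 µM Y-27632 at 5% oxygen. Use the whole harvest for small or invisible clones, and dilute large ones. Count colonies after 6–7 days. Positive wells divided by assayed wells gives frequency. Report each clone's output separately, as colonies divided by the fraction plated.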